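Screening guide RNAs is supposed to find those that will edit a gene. When the intended editor is a pair of nickases, each cutting one DNA strand, screening with a nuclease that cuts both rejects some good guides. One possible reason is that the nuclease needs an additional cutting domain.

Screening T cell receptors on normal cells is supposed to find those that recognise self. Measuring only the cytokine TNFα misses some that clearly trigger the discharge of killing granules, probably because cytokine production requires a stronger stimulus.

Each screen appears to set a harder task than the one we care about, and loses candidates that can manage only the easier.

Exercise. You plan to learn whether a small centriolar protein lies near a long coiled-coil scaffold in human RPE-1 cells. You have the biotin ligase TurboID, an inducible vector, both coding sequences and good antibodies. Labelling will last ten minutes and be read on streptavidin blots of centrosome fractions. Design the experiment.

Solution. This assay also sets a harder task than the one of interest, because a protein must be both close and able to take the label. Closeness matches nicking or recognition, while taking biotin matches the second cut or cytokine output. With a single bait, an unreceptive partner would be wrongly called distant.

Receptiveness can dominate the result. With the ligase BirA*, Dictyostelium γ-tubulin is barely marked even as the bait, although it marks neighbouring scaffolds heavily. Whether your proteins behave so with TurboID needs testing, and here swapping their roles can replace changing the readout.

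Begin with either bait and a ligase-only control. Cut a broad blot into strips for streptavidin and each antibody. If the partner is present but unlabelled, move the ligase onto it and verify localisation. Strong, specific labelling either way supports proximity, and two blanks decide nothing. If the new bait labels the original well, but itself and its endogenous copy poorly, report a neighbour that is probably a poor substrate.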